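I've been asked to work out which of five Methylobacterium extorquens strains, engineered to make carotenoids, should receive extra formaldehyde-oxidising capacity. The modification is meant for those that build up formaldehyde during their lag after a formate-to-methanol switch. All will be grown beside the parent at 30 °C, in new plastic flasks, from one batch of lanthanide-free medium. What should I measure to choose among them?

Uneven lanthanide exposure is the obvious worry, since it can shift formaldehyde peaks severalfold, but the shared medium and new flasks take care of that.

What needs thought is that I'm ranking cells by their contents, and it would be tempting to rank their surroundings instead. Surroundings fill up when cells overflow, but also when cells simply hold on badly. A supernatant screen could thus put a poor retainer at the top of my list, and we'd rebuild a strain that has no internal excess to remove.

A lagging strain really can put out several times the parent's formaldehyde while staying viable and normal inside, so I need the pellets. I'll start at OD600 0.2 and harvest 5 mL every two to three hours, plating for viability each time. After drawing off all the medium for Nash and formate assays, I'll resuspend in a small, recorded volume of 25 mM Tris-HCl, pH 8.0, with 150 mM NaCl, and bead-beat. Purpald readings on the cleared lysates, scaled to total cell volume, will give the internal concentrations. I'll nominate the strains that peak above the parent and lose viability as they do so.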